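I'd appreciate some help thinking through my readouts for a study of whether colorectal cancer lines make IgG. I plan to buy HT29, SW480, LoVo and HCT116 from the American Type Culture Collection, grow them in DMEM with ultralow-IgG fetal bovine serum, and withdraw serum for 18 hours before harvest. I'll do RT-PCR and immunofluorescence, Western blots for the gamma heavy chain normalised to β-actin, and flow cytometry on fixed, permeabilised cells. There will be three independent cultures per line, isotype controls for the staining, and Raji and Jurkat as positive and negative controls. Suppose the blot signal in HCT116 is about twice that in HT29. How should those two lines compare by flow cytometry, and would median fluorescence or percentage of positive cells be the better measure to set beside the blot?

Your blot averages gamma chain over the whole population, relative to actin, while flow measures accessible antigen in each cell. Since you are permeabilising, both see the intracellular pool and should move together.

They could diverge if the lines differ greatly in size or actin content, or if fixation hides the epitope more in one. To cancel the difference, such an effect would have to approach twofold. A smaller shift is more plausible for two epithelial lines processed together. Background matters more to the arithmetic, because a weak signal sitting on autofluorescence gives a compressed ratio, but your isotype controls let you correct for that approximately.

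A mislabelled or overgrown culture would assign the result to the wrong line. That is unlikely with newly purchased, authenticated ATCC stocks kept separate and at low passage. It also wouldn't make the two methods disagree when both sample the same cultures, so it doesn't change the prediction.

Expect HCT116 to be brighter than HT29, by roughly twofold after background subtraction, although the ratio needn't match exactly. Set median fluorescence beside the blot, subtracting each line's own isotype median and using a gamma-specific antibody with identical instrument settings. Percentage positive depends on the gate and saturates: both lines could be 95% positive while one holds twice as much protein. Keep it as a secondary description. If the histograms show a distinct bright subpopulation, also report the arithmetic mean, which then corresponds better to what the blot measures.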